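**A normal calcium peak can hide a release defect**

When you use optogenetically evoked muscle calcium to judge transmitter release, a severe defect can leave the peak unchanged. In pooled *C. elegans* under sustained cholinergic stimulation, the vesicle-loading mutant *unc-17(e113)* and the priming mutant *unc-13(e1091)* reach normal peaks, but their peak-normalised traces decline earlier than wild type. Scoring only the peak would call both normal.

**Why the peak might hold and then fade**

One possible explanation for the normal peak is increased muscle excitability, which occurs in *unc-13* mutants. Alternatively, continuous light may let residual release build up enough to give a normal peak. The early decline could reflect exhaustion of filled vesicles in the loading mutant, or, in either mutant, muscle adaptation or an earlier peak shifting the curve.

**Reading the decline**

Start from the working setup: cholinergic ChR2(C128S), muscle RCaMP, about 1,000 animals per well, continuous 590 nm imaging light, and 120 seconds of blue light at 1.4 mW/mm². Subtract the blue-light fluorescence offset. Alongside raw peaks, compare traces normalised to their own peak, N(t) = ΔF(t)/ΔF(peak). Expect *unc-17* to fall below wild type after roughly 20–25 seconds.

Before screening, run a known mutant such as *unc-17(e113)* beside two wild-type pools, in three replicates, at standard and dimmer blue light. Equal peaks with a reproducibly earlier decline mean that peak scoring misses the defect. Peaks that separate only in dim light suggest the stronger stimulus was hiding it. If the decline stays within wild-type scatter, it cannot score that strain. If it separates and you need one number, first try mean N(t) over 90–120 seconds, validating it on fresh controls.

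**What the decline can miss**

The priming mutant *unc-18(e234)* lacks the early decline, so its absence does not exclude a priming defect. Nor does early decline identify the faulty step, since recycling mutants can show it too. Don't assume that it carries over to other alleles, acute drug block, rescue screens, single animals or other synapses.

**Where amplitude still works**

Acetylcholine-receptor and synaptotagmin defects weaken the calcium response to cholinergic stimulation, and a GABA-loading defect strengthens it. However, reduced acetylcholine release can also accompany a larger response, as in the calcium-channel mutant *unc-2(ra612)*.

Current amplitude exposes *unc-17*, whose evoked currents nearly vanish in patch clamp with dissected muscle, a different ChR2 variant and brief, brighter pulses. The readout is one possible reason for that contrast, and running both side by side under matched conditions would settle it.

Never call release normal from the calcium peak alone. Record the full two minutes and compare both peak and normalised decline.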